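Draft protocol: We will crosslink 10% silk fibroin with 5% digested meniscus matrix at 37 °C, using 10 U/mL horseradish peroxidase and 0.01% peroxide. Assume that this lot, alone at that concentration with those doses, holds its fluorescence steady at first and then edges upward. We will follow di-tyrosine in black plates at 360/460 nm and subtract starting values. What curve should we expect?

Comments: Two materials share one optical channel here, so one could be mistaken for the other. In bacterial spore extracts, for instance, unidentified ultraviolet absorbers can pass for dipicolinic acid that is nearly absent.

To distort a baseline-subtracted curve, however, the background must change. Meniscus matrix can do so, dimming for about ten minutes after enzyme and peroxide are added, which calls for matrix-only curves zeroed at their minimum. Your lot has no dip under these very conditions, so ordinary subtraction is adequate. Expect a rise that levels off.

1. Read each well just before adding peroxide.
2. Add it in a negligible volume, and read immediately and every five minutes.
3. Subtract each well's starting value and plot the gain.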